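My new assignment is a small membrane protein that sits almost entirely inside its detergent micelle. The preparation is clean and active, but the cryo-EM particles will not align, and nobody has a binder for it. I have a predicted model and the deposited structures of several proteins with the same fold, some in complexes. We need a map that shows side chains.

BRIL is tempting, but its junctions can bend and blur the target. I will first search those relatives for a nanobody that grips one short loop. If my equivalent loop is similar in length and dispensable, I will graft in the donor's loop and supporting residues, in register and without linkers. Then I will adapt the nanobody's framework to bind NabFab and add that Fab with its elbow-stiffening nanobody. Rigid attachment is what should deliver side chains. The precedent is slim, so I will check activity and the target's helices in pilot data.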